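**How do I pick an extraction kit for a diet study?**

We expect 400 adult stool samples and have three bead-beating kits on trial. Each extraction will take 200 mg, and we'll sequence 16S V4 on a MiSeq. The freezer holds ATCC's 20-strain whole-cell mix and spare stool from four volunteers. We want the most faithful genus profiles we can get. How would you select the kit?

**Best answer**

People will warn you about reagent contamination, but 200 mg of stool normally supplies enough bacterial DNA to swamp it.

The weaker point is that only one thing in your freezer comes with a right answer. Whenever accuracy rests on a lone standard, any oddity in that standard is charged to the methods. Their scores then partly measure how they respond to an oddity that real specimens may not have.

Here, that could make three good kits look poor, or hand first place to one whose bias happens to offset the mock's. With this ATCC product, expect *Bacillus* at roughly five times its nominal 6% of reads, sometimes above 30%, even from methods that perform well elsewhere. The excess is unexplained.

Compare the kits on two independent mocks. Buy another from a different supplier, such as Zymo's eight-bacterium standard, and extract both with every kit at least twice. Add blanks and split stool from each volunteer, without pooling, and sequence a matching DNA standard.

For each organism, multiply cell fraction by 16S copy number, then divide by the sum of those products to get its expected share. Calculate observed-to-expected ratios and Bray-Curtis dissimilarity by genus. Check that kits differ much less within a volunteer than volunteers differ from each other. If all three badly skew one mock alike while recovering the other within about threefold, report the skewed one and leave it out of the ranking.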